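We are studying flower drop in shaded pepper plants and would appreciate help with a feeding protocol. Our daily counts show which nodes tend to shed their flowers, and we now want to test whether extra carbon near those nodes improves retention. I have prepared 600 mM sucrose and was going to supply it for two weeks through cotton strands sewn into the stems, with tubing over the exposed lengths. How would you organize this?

Replace the cotton with a cut leaf stalk standing directly in your solution. Once sugar reaches about 300 mM, it can crystallize on the fibers in spite of protective tubing. Flowers might then fall because little sucrose entered, and you would wrongly dismiss carbon supply. Stay at 600 mM, which is 205 g/L.

1. Fasten a filled 1.5 mL tube beside the leaf at the chosen node.
2. Pepper has simple leaves, so cut off the blade and immediately immerse the end of the attached petiole. On a compound leaf, you would use the central rachis.
3. Add solution often enough that the end never meets air.
4. At one week, slice away 0.5 cm to expose fresh tissue and put it straight back. Leave enough stalk initially to allow this.
5. Give controls the same cuts and mannitol of equal osmolarity, after checking that it is suitably inert in pepper.

Experience with this route comes from rose, so run a pilot. Confirm that the petioles stay attached, and compare tube weight loss with an evaporation blank during both weeks, recutting early if uptake stops.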